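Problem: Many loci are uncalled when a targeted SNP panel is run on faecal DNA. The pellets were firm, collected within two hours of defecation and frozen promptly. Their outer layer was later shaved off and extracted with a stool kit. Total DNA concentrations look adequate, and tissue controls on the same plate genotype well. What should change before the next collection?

Freezing pellets and shaving them later seems to protect the surface host cells, but can leave most loci uncalled. Total DNA hides this because it includes microbes and food.

Recover the cells before freezing. At collection, put each pellet in a roomy tube containing your kit's starting volume of lysis buffer. Shake without breaking it, since soaking alone helps little. Remove the pellet, freeze the liquid promptly at −20°C and extract that liquid within a month. Call rates can approach those of tissue. Evidence across species is lacking, so check uncalled loci in a pilot.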